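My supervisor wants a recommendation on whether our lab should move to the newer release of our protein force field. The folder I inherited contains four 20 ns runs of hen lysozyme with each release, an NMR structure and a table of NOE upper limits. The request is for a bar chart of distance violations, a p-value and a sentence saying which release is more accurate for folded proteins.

My first thought was a t-test, four scores against four. But those error bars describe only lysozyme, and another protein could reverse the order. Separate scores also penalize runs for exploring different parts of the ensemble that the spectrometer averaged together.

Today I can merge each release's frames and calculate R = ⟨r^−p⟩^(−1/p) per restraint. My windows span a few tumbling times, so I'll try both p = 3 and p = 6. I'll confirm that pseudoatom corrections enter just once, total the positive excesses over the limits and divide by the full restraint count.

Next I'll read through the worst offenders. One misassigned aromatic ring could decide this, and any defensible fix goes into both releases, shown before and after. I'll also omit each run in turn.

That only earns a statement about lysozyme. For the recommendation, I'll request dozens of diverse monomers in triplicate and add J-couplings, hydrogen bonds and compactness, because improving one can worsen another. Then I'll compare maximum-likelihood mixed models with and without release, treating protein as random and nesting replicates for per-run metrics. There may be no overall winner.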